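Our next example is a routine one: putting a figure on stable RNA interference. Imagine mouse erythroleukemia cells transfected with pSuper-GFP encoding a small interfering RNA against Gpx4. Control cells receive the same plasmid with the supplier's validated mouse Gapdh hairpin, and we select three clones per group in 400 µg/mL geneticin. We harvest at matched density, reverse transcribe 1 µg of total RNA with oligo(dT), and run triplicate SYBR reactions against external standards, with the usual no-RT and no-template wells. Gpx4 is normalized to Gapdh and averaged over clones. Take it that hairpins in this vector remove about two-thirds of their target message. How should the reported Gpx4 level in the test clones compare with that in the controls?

The reported figure is a ratio of ratios: Gpx4 over Gapdh in the test clones, divided by the same quantity in the controls. It equals the true change in Gpx4 only if Gapdh is expressed equally in both groups. Vector, selection, harvest density and RNA input are all matched, but the control hairpin targets the very transcript used for normalization.

Let both messages be 1 in unperturbed cells. In the test clones, Gpx4 falls to one-third while Gapdh stays at 1, giving a ratio of one-third. In the controls, Gpx4 stays at 1 while Gapdh falls to one-third, giving a ratio of 3. Dividing the first by the second gives one-ninth. The distortion is threefold, as large as the effect being measured.

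Nothing in the procedure cancels this. External standards correctly quantify a Gapdh message that really is depleted, the no-RT and no-template wells remain clean, and averaging clones preserves a bias that all the controls share. Selection against poor glycolysis might favour control clones with weaker silencing, but Gapdh would have to recover almost completely to remove the error, contrary to the stated two-thirds knockdown. The visible clue would be a Gapdh signal roughly 1.6 cycles later in the controls despite equal RNA input.

The test clones should therefore be reported at about 11% of the control Gpx4 level, an apparent knockdown of about 89%, although they really retain about 33%. To obtain the correct figure, the existing cDNA should be normalized to untargeted references shown to be stable across these clones, such as Hprt and Tbp. The Gpx4 copy numbers per microgram of input RNA offer an immediate cross-check. A non-targeting hairpin would be the better control for further work, since Gapdh depletion may itself alter metabolism.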